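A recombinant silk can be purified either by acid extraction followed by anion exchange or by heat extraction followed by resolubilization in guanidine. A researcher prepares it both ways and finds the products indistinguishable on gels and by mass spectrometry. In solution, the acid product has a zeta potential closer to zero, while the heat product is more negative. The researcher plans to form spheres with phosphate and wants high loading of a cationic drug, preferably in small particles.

**Question 1. Do these data show which product will load more drug?**

They do not. It seems natural to pair the more negative protein with the cationic drug, but the order can reverse as spheres form. Without a guanidine step, acid-extracted silk can produce larger, porous spheres that are about twice as negative and take up between one and a half and two times as much doxorubicin. Beta-sheet already present in the stock may disturb packing and expose different residues, or nonprotein contaminants may play a part. Loading must therefore be judged from assembled spheres.

**Question 2. What should the researcher do to decide?**

The researcher should first compare the soluble products by infrared spectroscopy or circular dichroism, since finished spheres can have similar structure despite different starting stocks. Concentrations must match, at about 1 mg/ml for circular dichroism, because dilution promotes disorder.

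Both products are then salted out in parallel, with one volume of silk to ten of 2 M potassium phosphate at pH 8. Zeta potential in 10 mM NaCl and electron microscopy identify the more negative, porous spheres as the likely better carrier.

The decisive step is an overnight incubation of 1 mg of spheres in 1 ml of 25 µg/ml aqueous drug, alongside tubes containing a neutral compound. Loading equals (initial concentration − supernatant concentration) × volume / sphere mass. Improvement restricted to the cation implicates charge beyond surface area alone. This test is essential because the evidence is narrow and hydrophobic binding probably also contributes. Release requires a separate measurement.

**Question 3. What if the acid spheres load more but are too large?**

If loading has priority, the stock should stay untreated. Lowering its concentration reduces sphere size, though it is not expected to equalize charge. If small, smooth spheres have priority, the stock is precipitated with 20% ammonium sulfate, dissolved in 6 M guanidine thiocyanate, and dialyzed against 10 mM Tris at pH 7.5. Products treated this way should give spheres of similar size and appearance. Their charge and loading have not been shown to converge, so both must be measured again.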